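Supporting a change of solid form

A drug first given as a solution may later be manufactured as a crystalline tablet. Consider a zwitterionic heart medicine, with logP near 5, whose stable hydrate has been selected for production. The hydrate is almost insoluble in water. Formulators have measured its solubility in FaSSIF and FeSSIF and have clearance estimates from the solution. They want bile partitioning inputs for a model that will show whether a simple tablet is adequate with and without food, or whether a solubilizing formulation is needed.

The decision turns on fasted absorption, which is where conventional media may be too generous. They omit fatty acids, and including oleic acid can reduce the fasted solubility of a lipophilic zwitterion to around half. A plain tablet could thus pass in simulation and still depend heavily on meals. Added lipid can also move fed solubility up or down with pH. These expectations rest on little evidence, so establish them directly with the hydrate.

Begin with two base media. The fasted base contains 3 mM taurocholate and 0.75 mM phosphatidylcholine, and the fed base contains five times as much of each. Prepare an enriched counterpart of each, with 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol for fasting, and 6.5 and 0.72 mg/mL for feeding. Dry down the combined ethanolic stocks and take them up in phosphate buffer, or acetate for pH 5.

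Equilibrate excess hydrate in the fasted media at pH 6.5 and the fed media at pH 5, 6.5 and 7. Read the pH afterwards, and plan dilutions for results five times higher or lower than expected.

Next, solve S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W) for the neutral and ionized coefficients Kn and Ki. Here S0 and Si are the corresponding aqueous solubilities, B is molar bile salt, and W is 55.6 M. Do this once for the base pair and once for the enriched pair, using fasted pH 6.5 and fed pH 5. Combining them would average away the lipid effect. Check the fasted residual and the remaining pH points, and test sensitivity to S0 if it was too low to measure.

Measure cell permeability in both prandial media at one pH, below saturation. If it rises with micelle content, consider letting total concentration drive uptake.

Simulate the tablet fasted and fed under each fit. Plan provisionally around the enriched result, and carry both forward until fasted tablet exposure is known. Fed exposure may be permeability-limited and insensitive to the choice.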